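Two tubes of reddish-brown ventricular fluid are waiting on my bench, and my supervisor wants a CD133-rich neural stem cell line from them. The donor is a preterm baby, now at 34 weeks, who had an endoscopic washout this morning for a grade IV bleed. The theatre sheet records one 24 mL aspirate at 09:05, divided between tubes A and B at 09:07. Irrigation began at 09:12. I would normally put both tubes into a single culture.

Is there any reason to keep these apart? There would be if B held washout fluid, which tends to grow into cultures with a much smaller CD133 share and would probably reduce the purity of A. But both tubes were filled from the same aspirate before irrigation started, so they are the same undiluted CSF. I will pool them as usual, spin for 10 minutes at 370 × g, and seed the pellet on poly-L-ornithine/laminin in our neural stem cell medium. The routine CD133 check can follow at the third passage.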